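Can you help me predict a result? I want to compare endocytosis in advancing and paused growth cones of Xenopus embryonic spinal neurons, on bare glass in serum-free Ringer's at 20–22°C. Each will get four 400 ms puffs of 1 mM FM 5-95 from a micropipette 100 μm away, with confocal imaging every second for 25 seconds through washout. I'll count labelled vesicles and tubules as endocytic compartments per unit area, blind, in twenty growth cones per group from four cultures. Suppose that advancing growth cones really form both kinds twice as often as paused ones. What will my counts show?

I first need to work out what becomes visible. FM 5-95 enters the outer membrane leaflet quickly and leaves it again as the puff disperses. Compartments that seal while dye is present stay bright, whereas older closed ones remain unlabelled. My count should therefore reflect formation during a few seconds of exposure. These neurons grow well on bare glass at room temperature, so the conditions should preserve their behaviour.

Could I be counting surface folds or tubules that are still open? Early frames will certainly include them, and a background equal to the true paused count would shrink a twofold difference to 1.5-fold. But this relatively hydrophilic dye should leave accessible membrane within seconds, and imaging through washout lets me see which structures retain it. I expect little contamination among those that persist.

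Could compartments disappear or merge before I count them? To erase the difference, advancing growth cones would have to lose about half of theirs while paused ones lost none. That seems unlikely in 25 seconds, especially with frames every second to follow them. Such a short pulse also limits crowding, although I may miss some dim vesicles in the thick central domain in both groups.

I also wonder about area, because paused growth cones can spread more broadly. If the doubling is per unit membrane area, the normalisation is appropriate. If it is per whole growth cone, the density ratio will also be multiplied by the paused-to-advancing area ratio, which the same images will supply.

I expect roughly twice as many labelled vesicles and twice as many labelled tubules per unit area in advancing growth cones, taking the doubling as a rate per area. I would count structures that retain dye after washout, at the same interval after the last puff.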